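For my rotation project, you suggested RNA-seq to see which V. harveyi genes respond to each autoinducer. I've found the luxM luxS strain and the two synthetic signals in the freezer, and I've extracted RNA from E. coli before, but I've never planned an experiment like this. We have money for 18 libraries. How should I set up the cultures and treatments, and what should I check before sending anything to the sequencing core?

I'd run four treatments (vehicle, HAI-1, AI-2 and both) with four biological replicates each. That uses 16 libraries and leaves two for failures. The combination matters because many genes respond strongly only to both signals.

Grow four overnight cultures from separate colonies, dilute each 1:1,000 in AB medium, and shake at 30 °C. At an OD600 near 0.2, split each four ways and add signals at about 5 to 10 µM, matching solvent throughout. Include 0.1 mM boric acid everywhere, since AI-2 detection needs borate. Harvest after about 60 minutes, or 15 to 20 if you mainly want early targets. Match harvest ODs, because this strain's remaining signal, CAI-1, accumulates later and may strengthen responses.

Pilot this first, measuring light and OD to confirm that the freezer stocks work, the doses saturate and growth is similar. Expect bright cultures with AI-2 or both signals. HAI-1 alone may stay nearly dark because the other, empty receptors keep light repressed. This varies between labs, so check yours, and before blaming the stock, test whether it boosts the response to 0.1 to 0.25 µM AI-2.

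Harvest straight into RNAprotect, extract as for E. coli, and treat with DNase. Process each replicate's four treatments together so that batch doesn't masquerade as treatment, and freeze spare pellets.

Before submitting, look for a RIN around 8 or higher, A260/280 near 2, luxC induction by RT-qPCR (possibly slight with HAI-1 alone) and negligible signal without reverse transcriptase. Confirm the core's input requirement, often 0.1 to 1 µg, and request bacterial rRNA depletion with stranded libraries at about 10 million reads each. Analyse in DESeq2, including culture and a signal interaction term.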